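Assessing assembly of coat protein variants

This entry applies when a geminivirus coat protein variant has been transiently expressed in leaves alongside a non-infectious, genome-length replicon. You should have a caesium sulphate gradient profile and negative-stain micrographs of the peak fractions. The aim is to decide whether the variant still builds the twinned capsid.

1. Prepare wild type in parallel, using the same replicon, which must express no coat protein. Handle both alike, because some pairs appear to separate easily.

2. Treat normal banding as support for encapsidation only, since density mainly reflects the protein-to-DNA ratio.

3. Set criteria on wild-type images, then inspect every pair blind. Score a geminate (G) only where a straight line crosses the junction's full width. Score two rounded outlines without that line as a double (D). This step matters most, because with full-length DNA a variant unable to build the interface can still make abundant doubles.

4. Tally singles (I) and ambiguous particles separately, so that doubtful pairs cannot inflate G. Check unclear junctions by comparing class averages with a known geminate structure.

5. Report G/(G + D + I) and G/(G + D) for both samples, since expressed wild type also makes doubles. With no geminates among n particles, the approximate 95% upper limit is 3/n.

6. Have a colleague rescore the images, because this counting scheme is unvalidated.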